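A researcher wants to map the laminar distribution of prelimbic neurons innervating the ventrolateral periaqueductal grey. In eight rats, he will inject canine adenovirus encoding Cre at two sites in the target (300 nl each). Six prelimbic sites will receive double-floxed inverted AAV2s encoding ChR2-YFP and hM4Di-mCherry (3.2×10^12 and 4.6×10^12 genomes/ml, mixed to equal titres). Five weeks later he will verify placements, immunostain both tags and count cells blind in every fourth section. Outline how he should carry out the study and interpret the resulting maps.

If the map proved wrong despite good placements, I would first suspect Cre-independent expression. Inverted vectors can leak, immunostaining amplifies weak signal, and agreement between the tags would not exclude it. However, each vector ends up at only about 1.9×10^12 genomes/ml, where leak should give sparse, mostly faint cells. It would have to rival the retrograde labelling to move the laminar peak, which is unlikely. A no-Cre animal stained alongside matters mainly if he wants to interpret rare outlying cells.

Placement checks also cannot show exactly which cells had access to virus. AAV2 spreads modestly, so an unexposed layer would look unconnected. Six sites should limit this, provided they span the layers, which run mediolaterally here.

He can proceed as planned, injecting slowly and excluding rats whose deposits miss the ventrolateral column or enter the aqueduct. He should draw areal and laminar boundaries from a counterstain, count each soma bearing either tag once, record its depth from the medial pial surface, and report laminar proportions per rat. Expect pyramidal cells concentrated in layer 5, with some in layer 6, few superficially and substantial overlap between tags. He can read this as the distribution of prelimbic neurons innervating the injected region, with absolute counts underestimated because labelling requires both viruses.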